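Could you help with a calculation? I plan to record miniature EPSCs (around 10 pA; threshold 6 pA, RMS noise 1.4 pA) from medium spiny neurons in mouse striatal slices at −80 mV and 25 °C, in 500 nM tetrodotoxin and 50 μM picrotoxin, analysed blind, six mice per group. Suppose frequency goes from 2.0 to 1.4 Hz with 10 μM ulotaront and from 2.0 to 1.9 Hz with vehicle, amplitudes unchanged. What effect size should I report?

Your count begins with spontaneous glutamate release, with tetrodotoxin removing spike-driven events and picrotoxin removing GABA-A currents. Release can run down during recording, but your vehicle group captures that loss at about 5%.

Each quantum then becomes a mainly AMPA current at −80 mV and travels along the dendrite, where filtering leaves some distant events too small to see. That loss should be shared by both groups, and worsening access would tend to show as smaller amplitudes.

Next comes detection. Your threshold is about 4.3 times the noise, so false events should be few, but shrinking currents could slip below 6 pA and masquerade as lower frequency. Losing a quarter of them would take roughly 15 to 30% shrinkage, depending on the distribution, lowering the detected mean by roughly 0.7 to 2.5 pA and pulling in the largest events. Your unchanged amplitudes argue against that.

Finally, the counts become ratios: 0.70 of baseline with ulotaront and 0.95 with vehicle. Since 0.70/0.95 is 0.74, report a 26% reduction in mEPSC frequency relative to vehicle, or a vehicle-adjusted fall of 0.5 Hz (25% of baseline), with amplitude unchanged and a confidence interval based on the mice.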